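What does an elution position prove? A protein with six subunits can leave a sizing column where four would be expected, because shape and dissociation affect its passage as well as mass. Agreement with a published four-subunit structure then confirms the wrong answer.

Likewise, an oligonucleotide drug bearing a fatty acid travels through such a column as though bound to albumin, and can do so even in albumin-free plasma. Other proteins of that size may be carrying it. Both readings let expectation choose among species that the measurement cannot distinguish.

**Exercise**

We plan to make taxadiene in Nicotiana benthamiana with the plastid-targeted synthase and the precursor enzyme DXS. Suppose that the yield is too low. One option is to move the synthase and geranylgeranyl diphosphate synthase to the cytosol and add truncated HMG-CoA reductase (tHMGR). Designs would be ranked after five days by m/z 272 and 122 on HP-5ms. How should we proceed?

**Solution**

The ranking trusts an elution window to report one substance, although it totals everything inside. Taxadiene is the expected answer, as the tetramer and albumin were, and a leaf compound is the overlooked alternative. Only the cytosolic design contains tHMGR, so it could win while making less taxadiene. Measuring molecular mass rescues the protein assignment, but here m/z 272 is shared.

The design may work, but test it properly. HMGR, and tHMGR far more, raises a native compound that elutes just ahead of taxadiene and also gives 257, 122 and 107. Infiltrate the cytosolic mixture with and without taxadiene synthase. Use full scans to locate the interferent by 218, 203, 175 and 147, adjust the separation, and rank the designs by the resolved, synthase-dependent peak.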